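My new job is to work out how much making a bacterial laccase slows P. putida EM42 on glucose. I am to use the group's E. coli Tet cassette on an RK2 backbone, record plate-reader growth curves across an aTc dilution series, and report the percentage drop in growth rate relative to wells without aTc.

Every percentage rests on those untreated wells. If they already make laccase at full tilt, I could get a flat dose response and call a costly protein free.

Can I assume they are off because E. coli represses the cassette? No. At least one TetR/PtetA cassette loses virtually all its regulation on moving from E. coli to an EM42 derivative, and low-copy RK2 doesn't prevent it. Other groups get real induction in P. putida from other Tet designs, so I can't assume failure either.

I need GFP in this particular cassette and backbone. I'll grow three independent transformants each of our strain and E. coli for 2 h, with and without 0.5 µM aTc. Then I'll subtract each host's empty-vector fluorescence per OD and take the induced-to-uninduced ratio. E. coli will tell me whether the reagents work.

If our strain goes from background to bright, I'll run the dilution series. If it is bright already, I'll measure the burden against empty-vector cells given matching aTc.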